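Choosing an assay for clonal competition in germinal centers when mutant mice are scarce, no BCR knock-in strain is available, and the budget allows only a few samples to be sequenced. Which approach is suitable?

I'd use lightly haptenated NP-OVA with a flow cytometry readout, which needs neither a knock-in nor sequencing. Dense conjugates let NP-specific cells dominate so completely that altered competition can be hidden.

Pilot each batch in wild-type mice, aiming for about NP3 (OVA dominant) and NP9 (NP dominant). Give six to eight mice per group 100 µg in alum i.p., and stain day 8 splenic GC cells with NP-PE and OVA tetramers in parallel tubes. Compare dominant to subdominant ratios between genotypes. A true dominance effect should favor opposite specificities with the two conjugates. This measures early competition and may not predict later selection.

For competition between genotypes, use mixed bone marrow chimeras, though a null result doesn't exclude altered dominance. One or two mutant donors can supply ten or more recipients. Mix CD45.2 mutant marrow 1:1 with CD45.1/2 wild-type marrow and inject about 2 to 5 million cells into irradiated CD45.1 hosts (two doses of 5 to 5.5 Gy). Make a parallel group with wild-type littermate marrow, since congenic strains don't always compete equally.

After eight weeks, check reconstitution in blood, immunize, and analyze around days 7 and 14. Divide the mutant to wild-type ratio in GC cells by that in follicular B cells to correct for uneven engraftment.

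For affinity selection, freeze sorted GC cells of both genotypes and spend your sequencing on VH186.2 from the most informative time point, scoring W33L. Serial bleeds with an NP2 versus NP25 ELISA give a cheap, though indirect, measure in intact mice.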